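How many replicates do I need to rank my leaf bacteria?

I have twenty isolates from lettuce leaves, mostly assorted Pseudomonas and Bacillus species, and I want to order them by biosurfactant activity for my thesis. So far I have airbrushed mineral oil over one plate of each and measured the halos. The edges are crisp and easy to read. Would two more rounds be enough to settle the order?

A halo records how far a surfactant moves as well as how active it is. Your isolates probably make different compounds, and a poorly soluble one may remain by the colony and score low in every round. Replication cannot fix that, so add a drop-spreading assay.

Grow parallel plates from at least three independent cultures per isolate, and spray only one set. From the other, scrape each colony into 500 µL of sterile water and vortex for 10 seconds. Match optical densities if colony sizes vary. Set 20 µL on flat Parafilm, photograph it a minute later, and measure the diameter. Treat water and 1% SDS the same way. A sensible, though unvalidated, score is (sample − water) / (SDS − water).

Plot that score against halo width to see whether your collection is affected, since it is not known how common the problem is. If the orders agree, one ranking will do. Otherwise, retest the exceptions and give both values without averaging. Drops describe what you can recover from the colony, while halos describe reach.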